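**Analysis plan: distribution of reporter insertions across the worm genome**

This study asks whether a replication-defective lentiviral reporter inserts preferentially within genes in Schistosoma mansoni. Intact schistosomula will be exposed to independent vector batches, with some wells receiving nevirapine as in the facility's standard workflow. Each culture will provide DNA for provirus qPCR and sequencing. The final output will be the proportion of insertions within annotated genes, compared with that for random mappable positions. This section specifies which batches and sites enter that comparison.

Batch eligibility will depend on heat sensitivity and authentic junctions. It will not depend on suppression by nevirapine. Antiretrovirals, including those active without metabolic conversion, can leave provirus readings undiminished in intact schistosomula despite integration. We therefore anticipate similar or even higher readings in treated wells, and a suppression requirement could exclude valid batches.

1. Every DNase-treated batch will be paired with an equal dose inactivated for two hours at 65°C. Early and late vector cDNA will be quantified at 24–48 hours and must be near background in the inactivated arm.

2. DNA will undergo preamplification between the vector and abundant host retrotransposons, with two independent anchor sets, followed by vector-specific qPCR. We will calculate relative provirus as preamplified copies divided by copies in equally diluted, unamplified DNA. The active arm must clearly exceed the inactivated arm.

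3. Junction reads must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Duplicates will be discarded, and sites within 250 bases will be merged. This step is required because heating cannot exclude DNA delivered by intact particles.

4. Sites where the terminal CA of the long terminal repeat directly abuts host DNA will be reported separately and used for the primary gene comparison. We will budget for only a few percent to about one in seven qualifying. The remainder may include recombination or library artifacts that could distort the apparent preference.

5. Nevirapine results will be descriptive. The same drug and vector stocks will be checked in mammalian cells, which can establish reagent activity only. Evidence for insensitivity in worms comes from a single laboratory and does not exclude modest inhibition, so we will report our treated-to-untreated ratios.

Batches with heat-resistant signal or no authentic junctions will be withheld and investigated for plasmid carryover or unintegrated DNA. For eligible batches, enrichment will be the fraction of qualifying sites within genes divided by the corresponding random fraction. We will draw no conclusions about reporter expression from these data.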